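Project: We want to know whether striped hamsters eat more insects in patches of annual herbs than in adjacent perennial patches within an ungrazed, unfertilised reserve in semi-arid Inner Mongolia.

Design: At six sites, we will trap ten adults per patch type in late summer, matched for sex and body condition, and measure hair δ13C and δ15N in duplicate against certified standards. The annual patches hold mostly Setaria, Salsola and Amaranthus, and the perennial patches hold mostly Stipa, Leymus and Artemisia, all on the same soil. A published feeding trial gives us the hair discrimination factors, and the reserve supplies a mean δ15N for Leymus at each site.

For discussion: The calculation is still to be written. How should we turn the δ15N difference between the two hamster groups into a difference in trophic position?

Hair δ15N reflects the nitrogen at the base of a hamster's food chain as well as the trophic steps above it. The usual calculation subtracts a plant baseline and divides by the discrimination factor, but if we use Leymus for both groups at a site, it cancels out. We would then be crediting the entire difference between the hamsters to insects.

Our patches give us reason to doubt that. Salsola and Amaranthus generally form few mycorrhizal associations and readily use nitrate, whereas the perennials rely more on fungal partners and have different roots. Plants on the same soil can therefore differ by a few per mil, and that difference passes into both their seeds and the insects feeding on them. With a trophic step of roughly three per mil, an offset of just one would imitate a third of a trophic level. We would guess that the annuals run higher, creating apparent insect eating, but comparisons of coexisting C4 and C3 herbs give mixed results, and an offset in the other direction could hide a real effect.

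The absence of grazing and fertiliser removes the obvious manure and nitrogen inputs, matching for condition makes fasting an unlikely explanation, and our standards and duplicates cover analytical error. None of these equalises the plants, and six sites would only repeat the same bias.

Carbon helps with a different problem, which is that hamsters can cross between adjacent patches and their hair records diet when it grew. Our annuals are mostly C4 and our perennials mostly C3, so δ13C should indicate how much each animal drew from each food chain, wherever we caught it.

We are confident that Leymus alone cannot support the conversion, though we do not yet know the size of the error. We should collect the dominant plants in both patch types at every site, especially their seeds, and measure both isotopes. For each hamster, we will use discrimination-corrected δ13C to weight the C4 and C3 nitrogen baselines, subtract that mixed baseline from hair δ15N, divide by the nitrogen discrimination factor and add one. We will then compare the groups within sites, carrying the baseline and discrimination uncertainty through, and read only the remaining difference as a difference in trophic position.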